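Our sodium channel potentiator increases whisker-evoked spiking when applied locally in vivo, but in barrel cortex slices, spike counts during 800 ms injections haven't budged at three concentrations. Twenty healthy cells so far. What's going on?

Most likely, the two experiments measure different things. A whisker deflection produces a brief, near-threshold EPSP, where a little extra sodium current can turn a failure into a spike. Counts over 800 ms depend largely on potassium currents and adaptation, so they can hide that effect. Somatic injection probably also bypasses dendritic amplification of EPSPs.

To see whether that explains your result, stimulate afferents with inhibition intact, adjusted to fire the cell on about half of trials. Keep the intensity and membrane potential fixed, and compare spike probability over about 50 trials before and after drug at 32 to 34 °C, with vehicle controls. Your existing sweeps may already show a lower first-spike threshold or shorter latency near rheobase.

Interleave the shocks with 2 to 5 ms pulses or EPSC-shaped injections, also set to 50% spiking. If only synaptically evoked spiking increases, the drug may act in the dendrites or elsewhere in the circuit, such as thalamocortical axons or another cell type. Look at the fiber volley, EPSC amplitude, paired-pulse ratio and feedforward inhibition to help separate these.

If neither changes, check exposure, since local application in vivo often uses far higher concentrations. Wash in for 20 minutes and test chamber perfusate on cells expressing the channel. As a fallback, measure TTX-sensitive current during slow voltage ramps. If that increases, the drug is engaging the channels, and adding noisy background depolarization to mimic the in vivo state may reveal the effect on firing.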